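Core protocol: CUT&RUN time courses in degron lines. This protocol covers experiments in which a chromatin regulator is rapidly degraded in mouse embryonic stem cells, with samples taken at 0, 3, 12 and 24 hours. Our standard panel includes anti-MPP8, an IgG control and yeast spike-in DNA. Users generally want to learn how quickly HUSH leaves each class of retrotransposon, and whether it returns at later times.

1. Add a TASOR reaction at every time point, preferably against an endogenous tag. TASOR defines HUSH, whereas MPP8 also associates with TRIM28 complexes. Like ChIP, CUT&RUN locates a protein without identifying its partners, so a late MPP8 rise can resemble recovery while HUSH is still leaving.

2. Map TRIM28 and sort time-zero peaks by its presence, by TASOR binding, by H3K9me3 and by repeat family. Filtering for established HUSH targets is insufficient because both complexes can occupy one element.

3. Plot log2(signal at time t/signal at time zero) for each subunit after spike-in scaling. Draw LINE-1 and LTR curves separately so that opposite trends cannot cancel.

4. Take departure and recovery times from TASOR. If MPP8 climbs while TASOR declines, record HUSH loss with increased independent MPP8 binding.

5. Follow the sites that had MPP8 but no TASOR at the start. A simultaneous climb at TRIM28-bound ones indicates an effect outside HUSH. Do not claim that released MPP8 moved there, because that mechanism remains a hypothesis.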